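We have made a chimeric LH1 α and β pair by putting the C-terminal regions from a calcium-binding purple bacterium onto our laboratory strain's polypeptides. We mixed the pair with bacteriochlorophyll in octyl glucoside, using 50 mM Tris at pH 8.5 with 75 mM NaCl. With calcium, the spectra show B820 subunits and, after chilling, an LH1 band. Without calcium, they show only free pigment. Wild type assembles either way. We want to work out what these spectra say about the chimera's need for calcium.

Concluding that calcium is essential could mistake a boost for a requirement. A band appears only when enough complex forms to be detected. A marginally stable pair forms little to begin with, and salt can reduce that further. If calcium raises the yield a few times over, the calcium-free band disappears first, so assembly looks all-or-nothing. This can happen at an ionic strength of only about 0.06 M. It follows that the comparison belongs near 0.02 M.

1. Calculate I = ½Σcz², where c is each ion's molar concentration and z is its charge. Your Tris contributes about 0.015 M and the NaCl 0.075 M, totaling 0.09 M. Wild type tolerates that much, so its success cannot clear the buffer.

2. Remove the salt, which is the decisive change. Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, without back-titrating. Avoid the classic 50 mM phosphate, which is about 0.12 M in ionic strength and precipitates calcium.

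3. Combine the matched α and β partners with pigment. Dilute octyl glucoside from 0.9% through 0.75% to about 0.64%, taking spectra to find the best B820 formation.

4. Split the sample, add 5 mM CaCl₂ to one half, and chill both to 4 °C.

5. Because that CaCl₂ adds 0.015 M, include a calcium-free control with 15 mM NaCl. Count any chelator too.

6. Compare B820 and LH1 amounts relative to free pigment. Assess peak position separately, since yield can rise without a shift.

7. Repeat with increasing salt. Evidence for the salt effect is thin and its mechanism unknown, so find your own construct's limit.

If calcium-free assembly emerges and calcium raises it, report enhancement, with the fold change and ionic strength. If none emerges, report only that none was detected under those conditions.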